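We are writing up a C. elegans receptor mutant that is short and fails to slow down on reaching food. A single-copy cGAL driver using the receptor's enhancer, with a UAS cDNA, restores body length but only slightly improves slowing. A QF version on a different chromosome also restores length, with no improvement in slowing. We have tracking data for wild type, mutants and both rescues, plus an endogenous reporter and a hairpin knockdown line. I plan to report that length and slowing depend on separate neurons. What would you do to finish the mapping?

Reporting separate neurons now could split between two sites a job done in one. An enhancer fragment can itself disrupt a behavior while leaving body form alone, hiding even a complete rescue. Your drivers differ in activator and location, but both contain that fragment. The first and fifth steps below matter most.

1. Track worms with a normal receptor gene carrying each driver without any effector. Use the rescue's copy number and background-matched, driver-free controls. Score length and slowing separately, because normal length says little about behavior.

2. Compare the two drivers. If each impairs slowing, suspect their shared enhancer. A different enhancer in the same vector and site will help exclude the vector.

3. Judge rescued mutants against driver-only worms as well as wild type. If the driver alone slows poorly, weak rescue cannot reveal where the receptor acts.

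4. Find a preferably sparse driver from an unrelated locus that overlaps your candidate neurons. Verify the overlap with your endogenous reporter, and confirm that this driver alone changes neither trait.

5. Repeat rescue and knockdown with the same effectors, with the suspect fragment completely absent. Full rescue, plus knockdown that reproduces the defect, supports action in the new driver's cells. Check which of those express the receptor before crediting the neurons common to both drivers. Knockdown with an interfering driver would exaggerate the effect.

6. Review any intersection or subtraction strains. Those containing an interfering fragment remain useful only for anatomy and unaffected traits.

If both original drivers behave normally, cell coverage, timing, dose, isoform and background become better explanations.

The precedent is thin and comes from flies, so I cannot say how likely this is in worms. The extra enhancer might soak up scarce transcription factors, but that is untested. Do not assume it just lowers native receptor expression, since the defect can persist when a transgene supplies the receptor.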